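Subtracting urine from fluid drunk is meant to show how well a drink rehydrates an athlete. From my reading, it also scores water lost in stool as retained. Concentrated milk drinks, which can be poorly absorbed, get flattered until someone measures that loss.

Seaweed chemists have similar trouble when they weigh a calcium precipitate as alginate. From mild extracts, much of the pellet can be other material, which takes sugar and ash analysis to reveal. Each method gives an inclusive total the name of one ingredient.

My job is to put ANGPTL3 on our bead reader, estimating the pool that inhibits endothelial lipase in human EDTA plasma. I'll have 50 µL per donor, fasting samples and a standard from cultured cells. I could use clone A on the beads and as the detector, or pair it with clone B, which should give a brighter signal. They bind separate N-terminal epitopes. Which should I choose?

The mixed pair responds to anything bearing both epitopes, so its reading is my pellet weight, with active trimer as the alginate. The extra material would be full-length monomer, which apparently dominates human serum and cannot inhibit the lipase. My mostly trimeric standard would give no warning. I suspect that plasma on beads will overstate the inhibitor too, though I must check.

I'll choose A on both sides. Unlike stool water, the unwanted contribution needn't be subtracted, because a monomer held by its sole A epitope can't bind A again. To verify this, I'll size-fractionate pooled plasma, unspiked and with either wild-type trimer or monomeric L124A. A with A should give one early peak, boosted by wild type, while the mutant should mainly boost a later peak seen by A with B.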